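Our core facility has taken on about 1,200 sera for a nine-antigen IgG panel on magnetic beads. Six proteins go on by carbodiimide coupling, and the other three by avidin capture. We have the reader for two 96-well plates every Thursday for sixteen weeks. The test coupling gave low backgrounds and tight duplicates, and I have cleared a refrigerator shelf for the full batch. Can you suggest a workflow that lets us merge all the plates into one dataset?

Keeping the batch on that shelf is customary, but the advice to refrigerate suits bare beads better than the proteins you are attaching. Over sixteen weeks, some antigens may read higher and others lower, with your avidin-captured three most at risk. Rescaling whole plates would not reconcile them.

Make a frozen bank on coupling day instead.

1. Take the loaded, blocked beads into PBS (pH 7.4) with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. You do not need glycerol.
2. Dispense twenty tubes per region, each holding 120,000 beads. That covers 192 wells at 500 beads, plus 25% excess.
3. Refrigerate one set and put the rest at −80°C at once, shielded from light.
4. The next day, titrate serum positive for all nine antigens in triplicate on thawed and refrigerated beads. Look for superimposed curves and between-condition CVs generally under 10%. Switch any failure to small, fresh couplings.
5. Every Thursday, thaw, resuspend and pool one set, discarding leftovers.

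Six months frozen is only a working rule, so include newly thawed control serum on both plates and investigate movement in either direction.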